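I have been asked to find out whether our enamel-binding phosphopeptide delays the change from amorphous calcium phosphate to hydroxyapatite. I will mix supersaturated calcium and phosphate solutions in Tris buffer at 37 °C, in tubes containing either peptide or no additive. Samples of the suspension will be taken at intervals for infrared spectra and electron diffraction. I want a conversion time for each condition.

Does the buffer worry me? It would if I were judging ordered repair on etched enamel, where it can conceal a coating that works in artificial saliva. But my tubes contain no enamel, and the precipitate's conversion is exactly what I am timing. A precipitating mixture suits the job.

I will match pH, concentrations and stirring across replicate tubes, start the clock at mixing, and process every sample promptly and identically. I will record when crystalline signatures appear with and without peptide, and run it all in the planned buffer.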